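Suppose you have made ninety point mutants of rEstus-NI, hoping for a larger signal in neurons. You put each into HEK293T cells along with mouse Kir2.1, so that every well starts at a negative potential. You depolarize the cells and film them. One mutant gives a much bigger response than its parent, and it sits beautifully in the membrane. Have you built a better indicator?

Announce that winner now, and you may be promoting a mutant that does nothing extra in neurons. Kir2.1 takes away roughly half the parent's response and pushes its midpoint positive. A mutation that merely escapes this effect looks like a triumph, while a better but susceptible sensor goes in the bin.

Could tighter voltage control save you? It could not, because even a channel that passes no ions suppresses the signal. The proteins probably touch, although that remains an inference.

So repeat all ninety with a gentler partner. Start with Kir2.2, adjusting the DNA dose until your electrode reports the resting potential you need. Qualify it first by clamping the parent and a handful of mutants, both alone and with the channel, between −120 and +80 mV. Set each cell's brightness at −120 mV to one, and measure the drop across that range. One minus the ratio of the drops, with channel over without, is your loss. You want small losses, nearly unchanged midpoints and the same ranking. Then you can screen.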